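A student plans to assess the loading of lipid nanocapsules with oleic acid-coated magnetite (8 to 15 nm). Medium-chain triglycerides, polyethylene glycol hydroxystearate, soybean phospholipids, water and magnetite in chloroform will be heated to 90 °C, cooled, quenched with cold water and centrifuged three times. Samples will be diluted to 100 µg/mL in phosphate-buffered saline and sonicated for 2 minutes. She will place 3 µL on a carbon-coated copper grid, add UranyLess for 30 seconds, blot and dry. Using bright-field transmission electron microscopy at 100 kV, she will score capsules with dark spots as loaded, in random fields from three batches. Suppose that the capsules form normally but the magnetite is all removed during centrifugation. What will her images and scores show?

Bright-field contrast arises from electron scattering, so any sufficiently dense or thick material looks dark. Magnetite scatters more strongly than lipid, but so do the lanthanide salts in UranyLess. A dark spot does not identify iron.

The important risk is stain deposition. The capsules are applied in phosphate-buffered saline, and stain is added without a water rinse. Lanthanides form extremely insoluble phosphates, and ordinary PBS supplies roughly 10 mM phosphate, ample to precipitate them on the grid. Phospholipid headgroups can also bind the metal, while drying concentrates stain and salt around the capsules. The resulting grains and clusters can overlap the 8 to 15 nm size range, and a deposit above or below a capsule appears inside it in projection. Only one such spot is needed for a positive score, so even modest precipitation matters. Random fields and three batches would reproduce the same artefact.

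With all the magnetite removed, the images will most likely show pale, rounded capsules with dark outlines and scattered dense spots, some on capsules and some on the surrounding film. She will score some, possibly many, as loaded although true loading is zero. The false-positive fraction cannot be predicted from the protocol.

She should image unstained grids prepared from water, where magnetite remains visible by its own contrast, and process magnetite-free capsules identically as a control. Any staining should follow removal of phosphate. Iron mapping by X-ray spectroscopy, or an iron assay of the purified capsules, would establish whether magnetite remains.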